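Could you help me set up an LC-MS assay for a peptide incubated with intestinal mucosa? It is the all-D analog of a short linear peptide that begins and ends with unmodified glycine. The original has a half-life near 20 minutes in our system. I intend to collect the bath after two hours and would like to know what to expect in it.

Plan on losing most of the parent. Glycine has no mirror-image form, so your analog's ends remain vulnerable to mucosal peptidases. Start with twice the original half-life, or 40 minutes. Survival is then 2^(−120/40), roughly 12%, so run standards from 1% to above the dose. Track products missing either terminal glycine or both, because a different one may now predominate. This estimate has limited support, and results differ among laboratories. Verify it by sampling several times during the first 80 minutes.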